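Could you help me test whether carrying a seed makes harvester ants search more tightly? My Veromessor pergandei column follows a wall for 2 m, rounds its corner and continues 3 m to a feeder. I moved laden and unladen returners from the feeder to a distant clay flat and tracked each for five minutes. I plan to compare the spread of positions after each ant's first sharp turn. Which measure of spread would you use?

Your tracks were made by ants that had rounded a corner on the way out. On the flat, with no trail odour or known landmarks, their first turn may put them on the homeward bearing of the wall. Counting that stretch would inflate the spread and could make a difference in homing look like a difference in searching.

Establish where search starts in each group first. Break paths wherever direction changes by over 60° for at least 20 cm. For each successive piece, calculate Rayleigh's Z = nr² from the number of ants, n, and their headings' mean resultant length, r. If second pieces are directed, see whether the 95% confidence interval of their mean fits the wall's bearing, the fictive nest or the release point. Keep early turners in, as retracing ants may cover just 40–80% of your 3 m.

Then calculate each ant's root-mean-square distance from her search centre, starting where headings scatter. Few colonies have been examined for this behaviour, so yours may yet scatter at the first turn.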